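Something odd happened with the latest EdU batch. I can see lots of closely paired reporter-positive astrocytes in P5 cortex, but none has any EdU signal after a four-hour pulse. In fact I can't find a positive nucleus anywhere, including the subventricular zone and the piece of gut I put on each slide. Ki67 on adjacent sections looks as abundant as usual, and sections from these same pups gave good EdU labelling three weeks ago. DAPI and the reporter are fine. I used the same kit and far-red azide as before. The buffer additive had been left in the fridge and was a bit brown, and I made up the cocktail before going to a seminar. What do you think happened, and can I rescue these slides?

The click reaction almost certainly failed. The buffer additive is the reducing agent, usually ascorbate, that keeps copper in its active form, and browning means it has oxidised. Letting the cocktail stand made things worse, as it should be used within about 15 minutes. Blank gut and subventricular zone, in pups that stained well before, rule out the injection and the biology.

The slides can very probably be rescued, because the unreacted EdU is still in the DNA. Soak off the coverslips in PBS without forcing them, wash three times for ten minutes, permeabilise in 0.5% Triton for 20 to 30 minutes, and rinse in 3% BSA in PBS. Use azide-free buffers, since sodium azide interferes with the reaction.

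Make fresh additive, or thaw a colourless aliquot. Freshly dissolved sodium ascorbate also works, at about 100 mM final with 2 to 4 mM copper sulphate and your usual dye azide concentration in Tris-buffered saline. Add the reducing agent last, apply immediately, and incubate for 30 minutes in the dark. Copper can dim fluorescent proteins, so image any precious reporter signal first and recover it with an antibody afterwards if needed.

Try one failed slide alongside an unused section from the same pups. If both light up, do the rest. If only the unused one does, mounting medium is probably blocking access, so wash longer or move to spare sections. If neither does, check the far-red imaging settings with the slide from three weeks ago, then replace the dye azide and copper solution. Store the new additive in single-use aliquots at minus 20 °C.

Once the gut is positive again, expect many astrocyte pairs to remain negative. A four-hour pulse labels cells in S phase during that window, and most won't have finished dividing by collection, so existing pairs largely predate it. To catch labelled daughter pairs, use a chase of 24 to 48 hours.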